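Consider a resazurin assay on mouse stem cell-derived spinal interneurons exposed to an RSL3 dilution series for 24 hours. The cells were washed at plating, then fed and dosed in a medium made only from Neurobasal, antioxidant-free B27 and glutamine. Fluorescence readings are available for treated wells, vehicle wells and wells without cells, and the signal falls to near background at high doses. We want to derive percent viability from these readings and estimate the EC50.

Each reading is approximately F = b + kN, where b is background and N counts living cells. Subtracting blanks removes b, and dividing by the corrected vehicle signal cancels k. Thus viability = 100 × (treated − blank) / (vehicle − blank).

Protection by β-mercaptoethanol would not cancel, because it would raise N specifically in RSL3-treated wells, even with antioxidant-free B27. That effect varies among laboratories, so check recipes containing it by comparing both conditions. This recipe has no added thiol, so fit viability against log dose and report the EC50 as usual.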